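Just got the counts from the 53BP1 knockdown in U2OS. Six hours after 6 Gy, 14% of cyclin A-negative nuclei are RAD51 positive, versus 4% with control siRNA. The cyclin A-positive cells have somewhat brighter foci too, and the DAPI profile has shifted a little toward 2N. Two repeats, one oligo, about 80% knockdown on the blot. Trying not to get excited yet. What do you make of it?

It's plausible, since 53BP1 restrains resection, but my first suspicion is cells irradiated in G2/M dividing and carrying their damage into G1. Losing 53BP1 can weaken the G2 checkpoint, which fits your 2N shift, and generally isn't enough for RAD51 loading in G1, where BRCA1-PALB2 assembly is also blocked. Brighter S/G2 foci are expected.

- Check your gates and the positive nuclei's integrated DAPI in your existing images for misclassified S/G2 cells.
- Repeat with nocodazole (start at 50 ng/mL) or vehicle from an hour before irradiation until fixation. Confirm division stops and S/G2 foci still form. Add a two-hour point, since prolonged arrest causes damage.
- Keep EdU on from 30 minutes before irradiation, scoring only EdU-negative 2N cells, blind and with fixed thresholds. This excludes S phase, but not daughters of G2 cells.
- Include unirradiated cells for each condition to subtract pre-existing foci.
- Add a second oligo, then a rescue or knockout, to exclude off-target effects.

If nocodazole removes the excess, it was probably inherited. If it holds over three repeats, get excited, and test whether CtIP or BRCA2 depletion removes the foci.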